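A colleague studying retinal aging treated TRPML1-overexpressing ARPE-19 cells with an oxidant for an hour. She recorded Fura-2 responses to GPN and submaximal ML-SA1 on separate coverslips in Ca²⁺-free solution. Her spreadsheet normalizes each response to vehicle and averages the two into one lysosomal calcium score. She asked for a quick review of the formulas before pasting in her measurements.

Remove the averaging step, because it could cancel two real effects. GPN approximates stored Ca²⁺, while ML-SA1 also reflects how readily TRPML1 opens. Sustained oxidation can partly drain lysosomes while sensitizing the channel enough to raise the agonist peak, and overexpression does not prevent this. Hypothetically, tripled opening at half the driving force gives 1.5 times the release rate.

Report the two baseline-subtracted, treated-to-vehicle ratios separately. A reduced GPN response alongside an increased ML-SA1 response suggests continuously active, leaking channels. Test that inference in these cells by patching endolysosomes.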